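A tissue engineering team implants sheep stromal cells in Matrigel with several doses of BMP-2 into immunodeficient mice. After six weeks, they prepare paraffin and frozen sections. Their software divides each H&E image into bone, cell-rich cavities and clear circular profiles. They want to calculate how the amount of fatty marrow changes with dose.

Consider how a clear profile arises. Paraffin processing dissolves an adipocyte's lipid and leaves a hole. A pocket of surviving gel can look equally blank. After excluding vessels and tears, the areas therefore add:

Clear area = adipocyte area + non-adipocytic area.

H&E supplies only the sum, so true fat could be anywhere from none to all of it. An apparent dose response might simply reflect gel clearance.

Separating the terms requires properties that gel lacks. Adipocytes store neutral lipid and coat the droplet with perilipin. Hence, apply Oil Red O to frozen sections and perilipin antibody to paraffin sections, with matched processing of known fat to verify both stains. Where lipid staining agrees, calculate:

Fat fraction = area of perilipin-ringed profiles / total cavity area.

Profiles negative for both are probably gel, though neither stain identifies gel directly.

Cell-rich areas likewise have two possible sources, blood formation and inflammation, which nuclear density cannot separate. Count them as marrow-like only when they share native marrow's mixed precursors, megakaryocytes and sinusoids. Then plot the verified quantities against dose.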